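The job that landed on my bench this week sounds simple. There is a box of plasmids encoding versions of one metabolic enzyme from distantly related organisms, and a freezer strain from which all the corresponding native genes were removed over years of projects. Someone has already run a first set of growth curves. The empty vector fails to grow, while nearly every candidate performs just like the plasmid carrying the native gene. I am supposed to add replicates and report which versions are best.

Nothing in these data shows how fast the true wild type grows. Every comparison is inside one heavily engineered strain, and enzymes that I would expect to differ are coming out alike. If the strain has a separate defect that limits growth, any enzyme above a modest activity will reach that limit, including the native one. More replicates would only measure the limit more precisely.

So I'll start with the strain records and trace the original parent. Repeated Cre-loxP recycling would concern me most, because it can rearrange chromosomes while leaving each deletion looking correct. If I find that history, and editing is easy in this organism, I'll begin a replacement immediately.

The decisive experiment needs the parent, the host with empty vector and the host with the native gene, side by side in the screening medium. For each I'll take µ from the slope of ln(OD) over time while growth is exponential. Then I'll calculate µ(native rescue)/µ(parent). Getting most of the way back is reassuring. Getting only a third of the way, with this pile-up of candidates, points to the host. I can't set a sharp threshold, since carrying and expressing a plasmid has its own cost.

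If the host looks suspect, I'll take a healthy parent, ideally the one we would use for production, and make only the essential deletions with Cas9. I'll cure the guide plasmids and run the three controls again. Patching the likeliest fault in the old strain might recover very little. I may never learn what was wrong, but faster growth from the same plasmids in the new strain would show that the background mattered.

Then the whole box gets retested, since the earlier order may be noise. If recovery is good and rates still bunch, extract assays will show whether the enzymes really are similar. Before recommending one, I'll measure product and by-products and confirm it at the copy number we intend to use.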